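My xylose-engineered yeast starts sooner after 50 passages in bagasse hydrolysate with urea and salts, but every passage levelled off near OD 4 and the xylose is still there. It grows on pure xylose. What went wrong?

You probably selected for survival and a quick start on glucose. With only urea and salts, growth can stop before the xylose phase, so better xylose users never gain an advantage. The medium may not be the only block, so split a plateaued culture, keep an untreated control, and follow xylose for 48 hours:

1. Nutrients may be short. Add 10 g/L yeast extract, and separately vitamins and trace metals.
2. Acetic acid inhibits xylose use much more than glucose use. Raise the pH to 5.5 or 6 and buffer it.
3. Oxygen may be limiting, especially with a xylose reductase pathway. Try a shallow, baffled flask.

Then resume passaging with yeast extract in most lines, plus any other fix that works. Restart at OD 0.1 or less, since dense inocula survive without adapting, and transfer only once the xylose is largely gone. If nothing works, use quarter-strength hydrolysate topped up to 20 g/L xylose and strengthen it gradually.

Finally, screen isolates in hydrolysate with urea and salts, as only some will perform without yeast extract. Rank by residual xylose before lag.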